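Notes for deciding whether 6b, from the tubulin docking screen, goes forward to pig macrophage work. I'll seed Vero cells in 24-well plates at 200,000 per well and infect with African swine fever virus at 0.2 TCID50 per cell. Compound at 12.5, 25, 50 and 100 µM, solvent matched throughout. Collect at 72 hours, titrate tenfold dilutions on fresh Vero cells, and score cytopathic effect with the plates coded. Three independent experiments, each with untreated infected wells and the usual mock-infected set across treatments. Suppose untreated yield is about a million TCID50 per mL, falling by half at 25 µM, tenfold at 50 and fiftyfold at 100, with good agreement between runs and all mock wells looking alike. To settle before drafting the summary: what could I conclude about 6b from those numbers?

A Vero cell in these wells starts in a fairly crowded monolayer and spends three days in 6b. At 0.2 TCID50 per cell, most cells escape the inoculum and must remain able to support later rounds of infection. If 6b seriously disrupted their microtubules, they would round up, arrest in mitosis and eventually detach, lowering yield simply because fewer healthy hosts remained.

For cell loss to explain a tenfold or fiftyfold fall, however, much of the monolayer would have to be damaged. The mock-infected cells experience the same doses for the same time, and they look alike across treatments, including 100 µM and solvent alone. Damage on that scale would be conspicuous. Slower division could go unnoticed, but cells seeded this densely have room for only roughly one or two doublings. A modest shortfall in cell number might contribute to the halving at 25 µM, but is an unlikely explanation for the larger effects.

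The harvested virus then carries some compound onto the titration cells, where continued inhibition could hide infection. Yet the top-dose sample still contains about 20,000 TCID50 per mL, so its endpoint lies around a thousandfold to ten-thousandfold dilution. The cells deciding that endpoint encounter roughly 0.1 µM or less, far below the active range, so carryover does not explain the result either.

The numbers therefore support reproducible, dose-dependent inhibition of infectious African swine fever virus yield in Vero cells, without visible toxicity up to 100 µM. Potency is modest, with half-maximal inhibition at roughly 25 µM, a one-log reduction at 50 µM and about 1.7 logs at 100 µM. The twofold point is the least precise, given tenfold titration steps. The data do not establish tubulin as the target or give a selectivity index. Taking 6b forward is reasonable, with viability measured alongside yield in pig macrophages, whose tolerance may differ.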